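A ratio misleads when the treatment reaches its denominator. I met this twice in today's reading.

Cells display protein fragments on MHC molecules. Rapidly destroying an abundant protein can raise both the display of its fragment and the total of the MHC variant carrying it, probably because fragments are in short supply. Dividing by that total understates the gain.

In pull-downs, a bait protein on beads catches a partner. More bait can survive washing when the partner binds, so dividing by recovered bait makes poor binders look better.

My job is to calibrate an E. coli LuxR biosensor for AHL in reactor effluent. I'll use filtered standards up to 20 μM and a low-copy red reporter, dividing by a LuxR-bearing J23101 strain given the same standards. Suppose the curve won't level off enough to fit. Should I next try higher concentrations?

Like the MHC total and the bait, my divisor is exposed to what I'm varying. Those two rise, but J23101 happens to go the other way: LuxR with AHL can repress it, by nearly 80% at my top dose. A saturated sensor would seem to keep responding, and I'd overstate its working range.

Before extending anything, I'll plot the two strains separately. Then I'll divide all standards and samples by a single J23101 reference with LuxR and solvent only, keeping effluent out of it too. The AHL-treated reference will serve just to diagnose repression.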